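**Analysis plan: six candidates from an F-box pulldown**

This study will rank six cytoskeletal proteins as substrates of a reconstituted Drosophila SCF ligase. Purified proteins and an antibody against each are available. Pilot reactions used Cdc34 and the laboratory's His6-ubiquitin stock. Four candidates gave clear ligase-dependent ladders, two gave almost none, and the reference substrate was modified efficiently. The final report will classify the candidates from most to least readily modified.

**Primary analysis.** All six candidates will be reassayed with untagged ubiquitin. His6 on ubiquitin can make a good substrate look poor while leaving the reference unaffected, so the pilot establishes four positives but no order and no negatives.

We will sample matched reactions at 0, 2, 5, 15, 45 and 90 minutes and probe for each substrate. Ranks will follow the initial slope of 1 − U(t)/U(0), corrected for no-ligase controls, where U is the unsaturated, unmodified band.

**Weak pilot results.** Both weak candidates and the reference will receive untagged, His6- or Flag-ubiquitin at equal concentrations, with all else constant. Selective recovery with untagged ubiquitin will indicate pilot bias, and recovery with Flag too will point to His6 specifically. Uniform improvement will suggest a general tag or stock fault. Without improvement, we will investigate E2 choice, folding, binding and priming.

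**Limitations.** The tag effect is sparsely documented, so we will assume neither its size nor that any candidate is exempt. Ranks will apply in vitro only.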